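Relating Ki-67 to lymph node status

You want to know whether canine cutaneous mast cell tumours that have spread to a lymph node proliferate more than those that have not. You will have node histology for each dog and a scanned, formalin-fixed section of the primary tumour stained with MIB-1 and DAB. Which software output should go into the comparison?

The usual choice is every brown nucleus, as a percentage or per mm², but that count includes weakly stained granulocytes and labelled reactive stromal cells. If one group has more of these, a difference in proliferation could be exaggerated or hidden. Switching from percentage to density does not remove them.

Start by recording which tumours have abundant reactive stroma, and which are markedly inflamed, with inflammatory cells above 10% of tumour cells. Open a few inflamed slides and identify roughly 100 detected positives, noting their intensity.

- If virtually all are tumour cells, keep the standard output.
- If many are non-tumour cells, but these are rarely dark, try strong nuclei per mm² as an additional output. Begin with a central mean DAB value below 70, where 0 is darkest and 255 lightest.
- If dark nuclei often belong to other cells, or you cannot tell, try a KIT/Ki-67 double stain.

Mark scores from markedly inflamed or stroma-rich tumours as unreliable unless only mast cells were counted. Because exclusion may discard truly fast-growing tumours, present the node comparison both with and without the markedly inflamed cases.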